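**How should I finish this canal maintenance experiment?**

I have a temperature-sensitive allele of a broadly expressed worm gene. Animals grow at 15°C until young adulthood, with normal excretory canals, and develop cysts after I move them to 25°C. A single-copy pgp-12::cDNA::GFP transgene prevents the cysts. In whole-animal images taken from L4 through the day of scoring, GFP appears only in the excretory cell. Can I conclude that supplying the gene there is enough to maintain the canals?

Yes, the ordinary interpretation applies here.

The time to worry about pgp-12 is when a phenotype develops in the embryo, as with canal length scored at hatching. Its reporters, and those of glt-3, show expression in additional embryonic tissues, so rescue at that stage could originate elsewhere. One would then confirm with a cleaner driver, such as T28H11.8, or with cell-specific depletion.

Your animals keep gene function until you warm them as adults. You have also imaged the rescuing protein itself before and throughout that period, and found it in one cell. The driver is therefore verified for the stage that matters, and you have no reason to replace it.

I would finish as follows.

1. Raise wild type, the mutant, the rescued mutant and wild type carrying the transgene together at 15°C. The last strain shows whether the construct alters canals by itself.
2. Pick age-matched young adults and record that their canals are normal before the shift.
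3. Move some of each strain to 25°C and leave the rest at 15°C, so that you can separate the effect of the shift from that of age.
4. Score cysts after the same interval in all groups. Use coded images without the GFP channel so that the scorer cannot recognize the rescued animals.
5. Repeat on separate days, and report the fraction affected with sample sizes and confidence intervals.
6. Put your existing expression images next to the rescue data, with the stages labeled.

You can then write that expression in the excretory cell is sufficient to maintain adult canals, supporting a cell-autonomous role in maintenance. Describe GFP as undetected in other tissues, since imaging has a detection limit. Keep the claim to adults, because this experiment does not address where the gene acts while the canals first form.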